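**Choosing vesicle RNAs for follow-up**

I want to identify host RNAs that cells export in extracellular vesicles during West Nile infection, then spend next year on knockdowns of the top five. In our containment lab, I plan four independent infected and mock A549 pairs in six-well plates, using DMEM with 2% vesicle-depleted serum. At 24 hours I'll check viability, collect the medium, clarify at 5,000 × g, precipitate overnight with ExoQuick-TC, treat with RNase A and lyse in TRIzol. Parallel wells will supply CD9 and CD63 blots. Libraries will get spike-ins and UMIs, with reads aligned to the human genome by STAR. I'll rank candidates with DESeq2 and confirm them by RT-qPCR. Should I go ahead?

What ends up in the pellet determines what your ranking means. ExoQuick is a polymer precipitant, and calling its product vesicles assumes that the medium contains few other particles of similar size. Infected A549 cultures break that assumption. West Nile virions are about 50 nm across, will remain in suspension at 5,000 × g, and should precipitate efficiently along with subviral particles and protein complexes.

RNase A will not resolve this, because envelopes and bound proteins both protect RNA. Any host RNA carried by viral particles, or by ribonucleoproteins leaking from damaged cells, would look like infection-induced vesicle export. I am unsure how much host RNA these virions carry, but the extra material occurs only in the infected arm, so even a modest amount could reach the top five. Aligning to the human genome hides the viral reads without removing accompanying host RNA. CD9 and CD63 blots show that vesicles are present, but not that they carry your candidates, and RT-qPCR on the same kind of pellet would reproduce the error.

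Other concerns are less serious. Residual serum RNA should be similar in both arms. Extensive cell death is less likely at 24 hours and your viability check should detect it, although limited leakage could escape notice. Viral RNA may consume sequencing depth, and six-well yields will be low, but UMIs and spike-ins should help you recognise poor libraries.

I would go ahead only after changing the isolation, as I am fairly confident that precipitation cannot support a year of knockdowns. Use CD9/CD63 immunocapture, scaling up the medium as needed and checking viral RNA and envelope protein carryover against isotype beads; size exclusion alone would separate these particles poorly. Then require each finalist to survive proteinase K followed by RNase, but disappear when detergent is added. Your conclusions would apply to tetraspanin-positive vesicles, with much less risk of chasing co-precipitated RNA.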